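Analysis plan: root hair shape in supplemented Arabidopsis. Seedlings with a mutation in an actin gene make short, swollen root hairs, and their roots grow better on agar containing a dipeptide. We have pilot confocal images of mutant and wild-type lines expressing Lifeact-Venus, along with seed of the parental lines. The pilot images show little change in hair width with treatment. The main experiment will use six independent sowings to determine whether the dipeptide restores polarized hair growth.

The primary outcome will be hair width in the untagged parental lines, measured in bright field. Tagged lines alone cannot support a negative conclusion, because Lifeact alters actin dynamics and might already have corrected part of the defect. Evidence for such masking comes from one yeast mutant, so we will test it here.

Every sowing will include eight groups, crossing genotype, reporter and supplement. Root growth will be recorded on the same plates.

We will first compare untreated mutants. Narrower hairs in the tagged line will indicate suppression, even if its actin still looks disorganized. For each sowing, we will then calculate rescue as untreated minus treated width, and masking as untagged rescue minus tagged rescue. Both will be reported with 95% confidence intervals across sowings. If the reporter shifts baseline or response, we will rely on untagged plants and examine actin with phalloidin.

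If clearly defective untagged hairs do not respond, the reporter is not the explanation. We will then test a line lacking a peptidase that degrades the supplement, including untreated double mutants. Stronger rescue there would suggest that the intact dipeptide acts.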